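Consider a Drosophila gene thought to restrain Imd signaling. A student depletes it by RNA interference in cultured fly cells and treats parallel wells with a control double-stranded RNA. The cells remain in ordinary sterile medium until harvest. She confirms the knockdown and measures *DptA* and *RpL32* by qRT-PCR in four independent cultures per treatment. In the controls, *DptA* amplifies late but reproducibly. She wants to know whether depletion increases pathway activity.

Diptericin can mislead when it is already strongly induced. Six hours after a heavy *Providencia rettgeri* infection, flies lacking an Imd inhibitor may have normal Diptericin levels even though *Attacin D* is elevated. Saturation is a possible, unproven explanation. Some stimuli also bring a transcript under joint Toll and Imd control, which can conceal the loss of a repressor of Relish-only transcription. Laboratories differ on these effects, so infection assays should be checked with a known derepressed genotype.

These cells, however, received no immune stimulus. Their *DptA* level is low and has ample room to rise, so the student should analyze the measurements she has.

For each culture, subtract the *RpL32* Ct from the *DptA* Ct to obtain ΔCt. Subtract the mean control ΔCt to obtain ΔΔCt, and report 2^(−ΔΔCt). Compare treatments statistically on the ΔCt scale. A reproducible increase supports a role in keeping the resting pathway quiet. As with any knockdown, confirm it with a second, nonoverlapping double-stranded RNA.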